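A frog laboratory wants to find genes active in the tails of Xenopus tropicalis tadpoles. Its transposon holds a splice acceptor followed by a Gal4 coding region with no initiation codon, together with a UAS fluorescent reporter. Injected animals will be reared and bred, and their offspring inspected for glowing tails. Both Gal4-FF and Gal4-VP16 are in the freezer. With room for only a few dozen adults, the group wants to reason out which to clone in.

Follow the signal from its source. Gal4 is translated only when splicing joins it in frame to a host gene. Its abundance is therefore set by that gene, and its fusion partner may hamper it. As a rough model, reporter drive = host expression × fraction of activity retained × activator strength.

An insertion is found only if this product crosses the detection threshold. The experimenter chooses only the last factor, and lowering it can hide so many insertions that a small screen finds none. Meanwhile, endogenous expression limits the dose, which may explain why Gal4-VP16's overexpression toxicity has not been evident in zebrafish traps. Gal4-VP16 is thus the default.

The mechanism is inferred, and the evidence is limited to one fish vector, so check in frogs. Weak drive should already be visible after injection. Deliver both constructs with and without transposase mRNA, taking the fish amounts of 25 pg plasmid and 25 pg mRNA as a starting point. Image same-stage tadpoles identically, confirm dark controls, reject a dimmer construct, and rear the brightest 20–30% from the stronger one.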